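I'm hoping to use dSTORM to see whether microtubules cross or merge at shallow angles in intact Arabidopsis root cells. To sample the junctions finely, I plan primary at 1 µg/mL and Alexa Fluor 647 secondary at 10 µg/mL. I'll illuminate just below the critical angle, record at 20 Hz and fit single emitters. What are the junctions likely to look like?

You're raising label density to gain detail, with an analysis that assumes only one source is shining in each spot. Those aims conflict. Dense labeling helps only while the sources can still be told from one another and from the background, and the busiest places fail first.

Your busiest places are the junctions. Blinks from two converging filaments will tend to overlap and be placed between them, or be discarded. Meanwhile, the deeper illumination needed to get past the wall lights up dye above and below focus. Crossings could therefore look like mergers, and at this concentration the whole network may be unrecognizable. Results aren't consistent across laboratories, so treat this as something to test.

For whole roots, the best secondary concentration can be 100-250 times lower than yours, around 0.04-0.1 µg/mL. Keep your primary, and stain parallel roots with 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. Calculate precision with background noise included, since it can dominate in tissue. Dilute while haze and overlapping blinks persist, stop before filaments fragment, and confirm that neighbours about 70 nm apart separate before you score any junction.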